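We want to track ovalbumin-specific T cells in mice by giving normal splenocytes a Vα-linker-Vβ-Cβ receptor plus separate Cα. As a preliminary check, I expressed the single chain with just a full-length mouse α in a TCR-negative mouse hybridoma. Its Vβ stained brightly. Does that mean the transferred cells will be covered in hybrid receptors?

That stain cannot tell you, because your α had no alternative partner. Splenocytes will offer it β chains, while your Cα competes for the construct. Add a nonparental β from another Vβ family and see how much construct Vβ staining survives. Then make a CDR3α point mutant that expresses with Cα but cannot bind multimer. Binding restored by parental α reveals Vα replacement, so judge what remains with β and Cα present. Mouse α pairs readily with mouse Cβ, and evidence for this setting is thin, so confirm in splenocytes against mutant plus Cα.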